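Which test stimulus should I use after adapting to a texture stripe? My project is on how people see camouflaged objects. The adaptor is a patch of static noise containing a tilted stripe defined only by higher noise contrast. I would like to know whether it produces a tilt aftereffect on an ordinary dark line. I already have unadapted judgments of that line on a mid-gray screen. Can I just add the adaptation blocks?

Put the line on noise as well. Going from noise to blank gray changes the surroundings along with the stimulus class, and that alone can shrink an aftereffect. Equating mean luminance does not prevent it.

Generate fresh samples with the statistics and aperture of your adaptor's background, leave out the stripe, and superimpose the line. Treat gray and a clearly different texture, both at that mean luminance, as comparisons.

Your existing baseline serves only for gray, so collect one for each texture and balance the order of adaptation blocks. Fit P(clockwise) = 1/(1 + exp(−a(x − b))), with x as line angle, and see how far b moves from its own baseline. Compare those shifts within each person, alongside a line-to-line reference.

Noise may also make the line harder to see, so look for reduced a. Better still, use both textures for adapting and testing. Similarity favors both same-texture pairings, while salience favors a conspicuous adaptor with a faint test.

There is little evidence and no accepted similarity measure, so pilot your stripe.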